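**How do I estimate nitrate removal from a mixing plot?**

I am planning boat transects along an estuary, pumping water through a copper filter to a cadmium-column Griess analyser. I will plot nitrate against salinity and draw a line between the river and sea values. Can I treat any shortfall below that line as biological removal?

Reading the shortfall as removal is standard, but your filter could create one. In the one estuarine system where this is established, copper filters erase a fifth to most of the signal. River water, standard seawater and their mixture can still read correctly, so those checks cannot clear yours.

If any copper must remain, run fresh high-tide and low-tide water through plastic, copper, then plastic, verify the first plastic result independently, and discard parts that lower readings. Otherwise, switch to a 0.45 µm polyethersulfone filter in an all-plastic intake before your first transect.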